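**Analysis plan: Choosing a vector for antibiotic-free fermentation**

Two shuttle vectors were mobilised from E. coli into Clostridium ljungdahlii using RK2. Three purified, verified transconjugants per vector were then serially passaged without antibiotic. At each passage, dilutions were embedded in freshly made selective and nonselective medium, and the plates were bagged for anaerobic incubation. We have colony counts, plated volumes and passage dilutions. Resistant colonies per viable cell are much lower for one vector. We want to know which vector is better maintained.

**Interpretation.** A low resistant fraction can reflect excess water when it is measured directly after mating. Wet agar reduces transfer, probably by weakening cell contact, which is why matings call for many cells in about 100 µL drying completely on plates dried for days. Here, every culture began from a purified, verified transconjugant. Transfer was already complete, and the counting plates involve no mating. We will therefore use a standard plasmid retention analysis.

**Steps**

1. Convert each count to colony-forming units per mL by dividing by the plated volume and the dilution, expressed as a fraction. Apply the same countable range throughout, and report empty plates as below the detection limit.
2. For each culture and passage, calculate the retained fraction, F, as the selective titre divided by the nonselective titre.
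3. Check that F starts near one. If it does not, examine recovery under selection and plasmid loss in the starter culture before interpreting later points.
4. Calculate generations per passage as log2 of the final cell density divided by the density just after inoculation. Sum these to obtain cumulative generations, g.
5. Plot ln F against g for each clone. Where the trend is roughly straight, fit ln F = a − kg and report ln(2)/k as the number of generations needed for retention to halve. Otherwise, present the curve itself.
6. Compare k between vectors, treating independent clones as the replicates. Show every clone's estimate alongside the mean and its uncertainty.
7. Recover plasmid from late resistant colonies into E. coli and digest it, to check that resistance still represents an intact vector.

**Decision.** We will prefer the vector with higher intact retention over the number of generations expected in the fermenter. Because k reflects both plasmid loss and any growth advantage of plasmid-free cells, we will call it an apparent loss rate. The plating procedure needs no change.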